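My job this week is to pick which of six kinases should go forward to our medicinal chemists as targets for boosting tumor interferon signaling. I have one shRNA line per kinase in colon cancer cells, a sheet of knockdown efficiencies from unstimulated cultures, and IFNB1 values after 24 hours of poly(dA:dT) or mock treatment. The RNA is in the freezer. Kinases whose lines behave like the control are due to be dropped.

The usual approach would be to rank by IFNB1 enhancement and cut the bottom, but that confuses an unimportant kinase with one whose silencing failed to last. A day of stimulation can bring back some or all of a hairpin's target. The control line may give no hint of it, and neither would my efficiency sheet. I could end up discarding our best drug target.

So I will thaw the RNA and quantify each kinase in its own line and the control, under both treatments. Taking ΔCq as kinase minus reference, I get residual expression from R = 2^−(ΔCq_knockdown − ΔCq_control). The stimulated R goes beside every IFNB1 score, along with a test of the shRNA-by-stimulus interaction on ΔCq.

Any apparent failure whose R has drifted toward 1 stays unranked until we try a knockout or a selective inhibitor given acutely. I can demote a kinase more confidently if its protein stays depleted and the response is unsaturated. Rebound has only slender, mRNA-level support, so I may find none, but checking costs far less than a misdirected chemistry program.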